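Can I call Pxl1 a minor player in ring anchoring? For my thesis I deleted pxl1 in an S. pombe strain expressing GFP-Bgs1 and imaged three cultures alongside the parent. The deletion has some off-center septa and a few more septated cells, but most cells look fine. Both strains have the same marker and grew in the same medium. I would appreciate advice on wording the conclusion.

Best answer: Those data cannot support "minor," because N-terminally tagged GFP-Bgs1 partially suppresses both defects you scored. Matching the marker does not protect you. The parent already centers its septa, so the tag improves the mutant and narrows the gap.

For now, write: "Pxl1 contributes to septum positioning and septation in the GFP-Bgs1 background, where its contribution is probably underestimated."

To get a proper effect size, grow wild type and pxl1Δ with untagged Bgs1 beside your existing pair, and stain everything with Calcofluor White. Measure cell length L and the distance d from septum to nearest tip, then calculate percent offset as 100 × (L/2 − d)/L. Count singly septated and multiseptated cells separately. In the untagged deletion, expect roughly a third of septa to exceed 10% offset and about half of cells to be septated.

Report the untagged difference as your main result. GFP-Bgs1 reportedly helps an rng2 mutant too, but the pxl1Δ evidence rests on one construct, so let your four strains show how much yours rescues.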